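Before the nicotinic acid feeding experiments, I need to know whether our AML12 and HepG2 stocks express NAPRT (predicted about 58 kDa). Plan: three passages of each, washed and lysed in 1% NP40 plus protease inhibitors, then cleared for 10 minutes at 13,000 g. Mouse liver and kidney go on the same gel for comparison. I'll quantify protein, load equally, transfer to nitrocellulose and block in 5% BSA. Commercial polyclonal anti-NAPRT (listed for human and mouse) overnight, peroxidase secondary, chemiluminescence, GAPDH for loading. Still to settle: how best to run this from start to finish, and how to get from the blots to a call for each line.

Let's start with what differs between our cells and the tissues, besides NAPRT. Liver and kidney are mouse, so they show that the antibody works for AML12, but its sensitivity to human protein may differ. That hardly matters if HepG2 gives a clear band, but it matters for a blank lane. A known NAPRT-positive human lysate, such as HEK293, covers that.

Next, could the polyclonal show us the wrong protein? To mislead us, it would need a reproducible band very close to 58 kDa, and bands elsewhere are easily set aside. The obvious nearby candidate is IgG heavy chain from tissue blood, around 50 to 55 kDa, but that is absent from washed cells and should be weak with a cross-adsorbed anti-rabbit secondary, assuming a rabbit primary. A coincident band in the cells is possible, but less likely than NAPRT when it aligns with the positive controls.

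GAPDH also differs between tissues and cultured cells, so dividing by it won't cancel loading differences across them. That would distort a percentage of liver expression, but scarcely affects a detected or undetected call.

So we can run your plan with that human lane added. NAPRT is soluble and should stay in the NP40 supernatant. We lyse on ice, quantify by BCA, and load roughly 20 to 30 µg, reduced, on a 10% gel, including a liver dilution series. We check transfer with Ponceau, block, probe overnight at 4°C, and take short and long exposures, with a secondary-only strip alongside. We call a line positive if all three passages show a distinct band aligned with its species control. We call it undetectable if that band is missing on long exposure while the controls and GAPDH are clear. Only a faint, shifted or crowded band needs siRNA confirmation before the feeding experiments.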